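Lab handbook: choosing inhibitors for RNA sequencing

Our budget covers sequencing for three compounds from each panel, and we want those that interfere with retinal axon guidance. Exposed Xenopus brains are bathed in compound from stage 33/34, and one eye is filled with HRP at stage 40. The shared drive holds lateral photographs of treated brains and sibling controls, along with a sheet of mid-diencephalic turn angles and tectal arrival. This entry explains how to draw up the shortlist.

1. Reopen every compound's images, blinded. Many axons can stall at the turn while the rest reach the tectum normally, so shortlisting from the sheet can discard real hits.
2. Fix the turn's landmarks, edge rules and search boundary on controls, so that treatment cannot influence where you measure.
3. In every well-filled brain, divide the greatest tract width beyond the turn by the width at the turn, both perpendicular to the tract. This reflects how much gets through. Enter zero if nothing passes, and tally tracts that never reach the turn separately.
4. Rank compounds by their drop below sibling controls, which should sit near 1. Include brains with innervated tecta, because partial stalls hide there.
5. Inspect both widths and the axon tips. Spreading at the turn also lowers the ratio, and scattered tips suggest slow growth.
6. Consider misrouting separately, because a tract can go astray at full width.
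7. Repeat the leading treatments before sequencing. The ratio has support from only this choice point, and it does not give the fraction of axons stalled.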